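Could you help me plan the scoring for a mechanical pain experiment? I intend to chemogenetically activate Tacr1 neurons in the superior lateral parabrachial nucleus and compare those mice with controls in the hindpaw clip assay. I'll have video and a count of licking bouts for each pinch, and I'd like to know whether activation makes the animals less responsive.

Licking bouts under the clip decrease whether these neurons are turned on or off, so your count cannot answer that alone. Activation increases shaking and prolongs licking after release, whereas silencing nearly abolishes licking and shaking.

Have a blinded observer time shaking and score licking during a 60-second pinch, then separately for a fixed period afterward, starting with five minutes. Whether added shaking reflects worse pain or a changed defense remains open. If either shaking or later licking increases, do not describe the mice as less responsive.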